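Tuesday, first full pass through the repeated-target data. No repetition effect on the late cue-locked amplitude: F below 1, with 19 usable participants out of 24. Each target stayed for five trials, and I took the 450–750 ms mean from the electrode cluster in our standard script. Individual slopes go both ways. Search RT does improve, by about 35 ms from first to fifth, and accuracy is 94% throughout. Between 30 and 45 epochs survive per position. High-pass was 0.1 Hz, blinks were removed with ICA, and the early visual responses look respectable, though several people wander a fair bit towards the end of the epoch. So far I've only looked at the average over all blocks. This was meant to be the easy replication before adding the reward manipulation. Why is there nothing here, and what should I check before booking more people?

My best bet is that the measurement is too noisy to show the effect yet. Between 30 and 45 epochs per position is thin for a slow wave, and the late wandering could easily swamp a microvolt or two and send slopes both ways. The RT gain suggests people are learning, and the early responses argue against a gross timing fault. I'll hold off booking.

First I'll plot the waveforms and scalp map for position 1 minus positions 3 to 5 pooled, since most of the change should come early and an omnibus F dilutes it. Differences that fan out steadily over time would point to drift. In that case I'll check the baseline, reference channels and horizontal EOG, since removing blinks leaves eye movements behind, then reject drifting epochs with one rule, blind to position. The high-pass stays at 0.1 Hz, because raising it much would distort the component.

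Next, the standard script may be measuring the wrong thing. I'll compare its cluster, reference and window with the original study. A simple central shape calls for the positivity around Pz, whereas a CDA needs posterior contralateral-minus-ipsilateral waves and would vanish if sides were pooled. Object photographs can give a frontocentral negativity that a parietal cluster misses, so for those I'll check the map averaged across positions and, if it fits, score Cz from 475 to 700 ms. I'll also trace a few runs against the behavioural log, making sure positions were assigned before any epochs were dropped.

Third, averaging over blocks could hide an early effect. If targets recur from a small set, position 1 eventually stops being new. I'll split the same contrast, and RT, by session half. An effect confined to the first half would be exploratory, but would argue for fresh targets on every run. If the blocks included both shapes and photographs, I'll separate those too, since a shrinking positivity and a shrinking negativity can cancel.

Then the confidence interval decides it. If it includes the published effect, the result is inconclusive, and I'll pilot 80 to 100 clean epochs per position in a cooler room. If it excludes that effect, I'll rerun the original stimuli and timing exactly before adding reward.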